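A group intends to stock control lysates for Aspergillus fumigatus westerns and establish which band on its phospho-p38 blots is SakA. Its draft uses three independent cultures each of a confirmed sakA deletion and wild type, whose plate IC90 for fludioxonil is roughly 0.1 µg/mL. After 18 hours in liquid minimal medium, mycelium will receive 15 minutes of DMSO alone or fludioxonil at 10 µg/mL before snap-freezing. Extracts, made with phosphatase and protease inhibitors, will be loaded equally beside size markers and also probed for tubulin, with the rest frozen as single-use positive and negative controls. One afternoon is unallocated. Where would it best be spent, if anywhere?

Fludioxonil at 10 µg/mL is about a hundred times the plate IC90. That figure describes growth inhibition on agar over days, so does it carry over to established mycelium treated for minutes? It does not transfer quantitatively, because biomass and drug access differ. However, it shows that this wild type responds, and the excess leaves a generous margin. The drug activates the HOG pathway through a sensor kinase present in growing hyphae, and fifteen minutes suits that rapid response while allowing little time for lysis.

The antibody was raised against mammalian p38, which raises a similar question. Its recognition depends on the doubly phosphorylated TGY activation motif and neighboring residues, and that region is well conserved in SakA. The basis for cross-reaction therefore holds.

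Could it also recognize MpkC, a close relative of similar size? It could, and size markers alone would not settle the matter. The confirmed deletion supplies the necessary evidence, since a band induced in wild type and absent from the treated mutant can reasonably be assigned to SakA. Any remaining signal shows the background that future blots must allow for. The mutant's altered drug sensitivity does not undermine this role, because it cannot make SakA under any treatment.

Harvesting might itself activate a stress kinase, but the DMSO cultures share both handling and solvent and would expose that effect. Even with raised basal phosphorylation, the deletion remains a true negative. Snap-freezing and inhibitors protect the signal, tubulin distinguishes absence from failed loading, and single-use aliquots avoid repeated thawing. A total SakA measurement would matter for quantifying fractional activation, which is not the aim.

Would a dose or timing pilot save anything? The controls need a clear signal rather than a maximal one, and the planned blot already tests three independent cultures before anyone relies on the stocks. A pilot would largely duplicate that work.

The group should run the draft as it stands and leave the afternoon free.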